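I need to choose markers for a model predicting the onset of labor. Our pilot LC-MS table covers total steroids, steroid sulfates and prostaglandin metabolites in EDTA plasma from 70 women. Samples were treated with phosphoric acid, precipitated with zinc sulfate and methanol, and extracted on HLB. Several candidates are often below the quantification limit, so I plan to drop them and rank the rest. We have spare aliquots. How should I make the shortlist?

Each value in your table comes from whatever stayed in solution when the plasma proteins were precipitated. Bound analytes can leave with those proteins, and phosphoric acid can depress recovery further. Internal standards cannot rescue a peak that has become too small, so your filter may discard useful markers.

Before ranking, try proteinase K on spare aliquots. To 200 µL of unacidified plasma containing standards, add 4 µL each of 20 mg/mL enzyme and 0.25 M CaCl2. Shake at 37 °C for 15 minutes. Precipitate cold with 100 µL of 0.1 M ZnSO4 and 200 µL of methanol, and centrifuge. Dilute 300 µL of supernatant with 180 µL of water, giving roughly 25% methanol for your HLB step.

The benefit has little independent confirmation, so compare raw endogenous peak areas across digested, acidified and untreated portions, with an enzyme blank. If digestion improves yields, remeasure everyone that way. Only then drop unquantifiable candidates and select among the rest within cross-validation, accounting for gestational age.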